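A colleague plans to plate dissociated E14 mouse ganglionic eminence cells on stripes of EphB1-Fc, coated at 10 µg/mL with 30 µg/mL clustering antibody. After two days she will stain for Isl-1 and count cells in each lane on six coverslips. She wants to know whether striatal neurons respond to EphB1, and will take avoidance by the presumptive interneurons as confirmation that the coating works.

Interneuron avoidance cannot vouch for the dose striatal neurons need. They detect this coating but spread evenly on it, whereas they accumulate on 50 µg/mL EphB1-Fc clustered with 80 µg/mL antibody. She should run both coatings side by side, each with an Fc-only control matched in molarity and antibody, and score the populations separately, correcting for stripe area. An even spread would not prove unresponsiveness, nor would accumulation prove stopping. If the striatal preference appears only on the higher coating and the controls stay even, she should adopt that coating.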